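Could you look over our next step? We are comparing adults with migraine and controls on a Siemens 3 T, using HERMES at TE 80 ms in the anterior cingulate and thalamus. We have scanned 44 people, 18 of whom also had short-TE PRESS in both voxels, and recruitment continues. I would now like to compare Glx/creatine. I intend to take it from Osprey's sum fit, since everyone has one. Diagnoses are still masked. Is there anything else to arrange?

Yes, change the source of your Glx. The sum seems safe because it uses all transients without subtraction, but the GABA difference spectrum uses them all too. In adults, sum Glx is usually more variable and can depend on linewidth. Neither reliably ranks people as PRESS does.

1. Acquire short-TE PRESS in both voxels from now on, and make it primary. This matters most.

2. For the HERMES data, prespecify difference-spectrum Glx as exploratory and the sum as a sensitivity analysis. Never merge the three estimates. Lower variability does not prove accuracy.

3. While still masked, calculate each measure's coefficient of variation (CV = SD/mean) and its correlation with linewidth, by region and by scanner if you add another. In the cingulate, expect roughly 7% for PRESS, 15% for the difference spectrum and 20–25% for the sum. Thalamic CVs may be two to three times as large. Extra spread in the same people suggests noise.

4. Inspect frequency drift, which alters how much Glx is co-edited into the difference spectrum.

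5. In the paired scans, compare each HERMES estimate with PRESS using a consistency intraclass correlation and a Spearman correlation controlling for linewidth. Regress the paired percentage difference on the pair mean, where a slope suggests proportional bias. Substitute only if consistency exceeds about 0.75, remembering that 18 pairs give an imprecise estimate. Rescaling cannot repair rankings, and tissue correction does not reliably restore agreement.

6. Recalculate recruitment as 16 × (CV/d)² per group, where d is the expected percentage difference. This gives about 80% power at two-sided α = 0.05. Use the CV for the relevant region and spectrum.

7. After unmasking, check whether the groups differ in spectral quality, and adjust comparisons for linewidth and any scanner differences.

These expectations lack ground-truth validation, and findings elsewhere are mixed, so let steps 3 and 5 show whether they hold for you.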